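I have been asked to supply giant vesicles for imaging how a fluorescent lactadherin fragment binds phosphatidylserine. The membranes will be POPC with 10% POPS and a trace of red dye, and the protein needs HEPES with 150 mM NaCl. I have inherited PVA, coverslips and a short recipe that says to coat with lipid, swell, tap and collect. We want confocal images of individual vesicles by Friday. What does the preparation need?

The salt decides how I should harvest. Tapping suits dilute buffer, where vesicles grow as separate, closed spheres. At 150 mM NaCl, I should expect crowded hemispheres attached to the PVA, which a tap would release as packed clusters. Sonicating those would give me smaller vesicles with tubules and debris. My two important changes are therefore to deposit little lipid and to detach by gentle pipetting.

First I will spin coat plasma-cleaned coverslips with 5% PVA, molecular weight about 145,000, and dry them at 50°C for 30 minutes.

Next comes an even, sparse lipid layer, so that the vesicles grow apart. The volume in µl is 1.3 times the area in cm², divided by the concentration in mg/ml. My 18 mm circle covers about 2.5 cm², so I need about 3.3 µl of a 1 mg/ml stock.

After at least two hours under vacuum, I will swell the film in 1 ml of buffer for about an hour. Focusing on the film and then a few micrometers higher will show whether I have crowded domes or separate spheres.

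Meanwhile, I will treat the imaging chamber with 3 mg/ml beta-casein for five minutes to prevent bursting. To harvest, I will gently pipette 200 µl up and down just above the film, without knocking anything, and transfer with a cut tip.

Success means single, clean vesicles of roughly 10–100 µm after transfer. Clusters would tell me to lower the load and avoid knocks, while small or tubulated vesicles would call for gentler handling.

One uncertainty remains. This approach rests on qualitative imaging of DOPC, and my charged mixture may behave differently. I will treat the load as a first guess, tap one chamber, pipette a matching one, and count single, clustered and defective vesicles before using any protein.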